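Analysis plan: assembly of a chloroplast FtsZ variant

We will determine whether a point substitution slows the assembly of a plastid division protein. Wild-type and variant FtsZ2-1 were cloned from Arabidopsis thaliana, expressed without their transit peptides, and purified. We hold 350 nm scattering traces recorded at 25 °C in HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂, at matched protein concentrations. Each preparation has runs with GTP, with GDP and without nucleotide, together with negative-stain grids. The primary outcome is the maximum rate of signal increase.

The proteins come from Arabidopsis, whose FtsZs assemble in conventional buffers, so the pH 7.5 traces will be analysed as collected. Neutral buffer would be a concern with recombinant Physcomitrella FtsZ1-2 or FtsZ2-1, which aggregate in it and are instead assayed in sodium-free glycine at pH 10. Sharing the name FtsZ2-1 does not give our protein that requirement.

1. We will subtract the baseline recorded before nucleotide addition from each trace and exclude the mixing disturbance.
2. We will find the steepest slope using a sliding window of the same width for every run. Lag time and plateau height will be secondary outcomes.
3. We will examine the GDP and nucleotide-free controls to confirm that the rise depends on GTP.
4. We will average technical repeats within each preparation and report the ratio of variant to wild-type rate, with a 95% confidence interval based on independent preparations.
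5. We will inspect the grids for differences in bundling, which can change scattering without changing the amount of polymer.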